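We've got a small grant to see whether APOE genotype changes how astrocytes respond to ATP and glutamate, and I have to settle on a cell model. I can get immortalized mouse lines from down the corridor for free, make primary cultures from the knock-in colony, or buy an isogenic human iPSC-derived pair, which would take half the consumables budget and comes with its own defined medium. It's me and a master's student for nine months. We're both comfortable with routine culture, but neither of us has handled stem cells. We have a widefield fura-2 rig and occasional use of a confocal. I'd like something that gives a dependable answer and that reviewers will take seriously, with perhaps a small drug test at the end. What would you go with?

I'd use primary astrocytes from the knock-in colony. They suit your skills and budget, reviewers accept them, and independent litters give you real biological replication. With one immortalized line per genotype, you can't separate APOE from clonal differences.

Set up matings now, aiming for about six independent preparations per genotype from P1 to P3 cortices. Sex the pups and culture the sexes separately, as the genotype effect may be stronger in males. Grow the genotypes in parallel with one serum lot, shake off microglia, and image at the first or second passage. Use the free lines to practise while you wait.

Load 2 µM fura-2 AM for 30 to 45 minutes, allow 20 minutes for de-esterification, and test 0.1 to 100 µM ATP and 1 to 300 µM glutamate. In immortalized astrocytes, minutes in serum-free saline or defined medium can raise APOE3 ATP peaks to APOE4 levels, hiding the difference. Primary and iPSC-derived cells may differ, so pilot recordings with and without 10% FBS before choosing a bath. Pilot glutamate early, because serum-grown astrocytes can respond weakly. A few days in defined medium may help, but recheck the ATP comparison if you switch. Analyse blind, with the preparation as your n, and reserve the last two months for one drug at a near-EC50 agonist dose. You shouldn't need the confocal.

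The iPSC pair is better if your question is specifically human or the colony can't supply pups in time. Buy differentiated astrocytes, which need little stem cell expertise, and budget for repeat vials. One pair still gives you only one genetic background, and its different medium complicates comparison with mouse cultures, so I'd otherwise save it for the follow-up grant.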